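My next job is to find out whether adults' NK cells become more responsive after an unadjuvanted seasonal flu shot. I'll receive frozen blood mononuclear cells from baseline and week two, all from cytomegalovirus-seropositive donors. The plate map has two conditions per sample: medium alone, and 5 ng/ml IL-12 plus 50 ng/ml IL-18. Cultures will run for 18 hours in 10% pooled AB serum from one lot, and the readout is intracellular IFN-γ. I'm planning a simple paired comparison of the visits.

Does the pooled serum matter here? It matters when cells are restimulated with influenza and judged by CD107a and CD25. Adult serum IgG supports those responses before vaccination, and they scarcely change afterward in a fixed serum. For that experiment, where labs' findings vary, I'd want a pilot with IgG-depleted serum.

But this plate map has only medium and cytokines. There's no influenza antigen for the serum antibodies to bind. I'm also asking about the cells and reading IFN-γ in a constant medium, which is the right pairing. These cytokine doses can reveal enhancement in seropositive donors, so they suit this group. The plan needs nothing added.

I'll thaw each donor's two vials together, rest them for 4–6 hours without cytokines, and plate 200,000 cells per well. Monensin and brefeldin A go in three hours before harvest. After gating live CD3-negative, CD56-positive cells, I'll subtract the medium-only IFN-γ percentage from the stimulated one. Then I'll run the paired comparison across the group and report the average change with its confidence interval.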